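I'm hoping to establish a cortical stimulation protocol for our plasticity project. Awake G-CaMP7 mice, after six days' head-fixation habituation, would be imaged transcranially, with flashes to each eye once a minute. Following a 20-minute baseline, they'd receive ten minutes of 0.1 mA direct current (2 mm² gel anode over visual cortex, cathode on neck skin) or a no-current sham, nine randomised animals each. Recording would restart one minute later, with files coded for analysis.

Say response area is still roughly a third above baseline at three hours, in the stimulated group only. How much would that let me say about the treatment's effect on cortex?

One thing I'd weigh is that an awake mouse may feel the current come on, whereas the sham animals feel nothing. Startle and arousal do change visual responses, so this could matter in the first minutes of recording. To explain your result, though, a reaction to a mild, steady current would have to hold response area a third above baseline for three hours. Ordinary arousal effects fade over seconds to minutes, and six days of habituation should limit the background stress. Meanwhile, the anode delivers 50 A/m² over the cortex, ample to act on the tissue beneath. Startle alone is therefore an unlikely explanation, although neuromodulators such as noradrenaline could well take part in the plasticity.

I'd also consider drift, since response area depends on a threshold and can shift with bleaching, skull clarity or hours of restraint and repeated flashes. Your sham animals share the preparation, gel and schedule, so drift large enough to produce this change should appear in them too. Keep the threshold fixed from baseline and look at ΔF/F amplitude alongside area, because a stronger response will cross threshold over more pixels without any change in the underlying map.

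Assuming the direct comparison between groups supports the difference, you could say that this stimulation protocol causes an enhancement of visually evoked cortical calcium responses lasting at least three hours. That is a sound basis for your plasticity project. It wouldn't yet identify the cells or synapses responsible, show that the retinotopic map has reorganised, or show improved vision. If you later want to claim that the effect arises specifically from the local cortical field, passing the same current between two skin sites would test that, but your conclusion about the treatment stands without it.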